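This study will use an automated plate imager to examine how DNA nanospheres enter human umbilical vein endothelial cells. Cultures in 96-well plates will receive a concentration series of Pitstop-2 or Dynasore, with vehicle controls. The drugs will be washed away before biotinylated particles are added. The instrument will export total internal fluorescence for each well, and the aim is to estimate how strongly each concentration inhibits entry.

The customary analysis would fit a dose-response curve to the well totals and label it inhibition of entry. We will not interpret it that way, because these pretreatments also reduce nanosphere surface signal in these cells. A well total cannot distinguish slower entry from reduced binding or fewer cells.

Each well will therefore receive one streptavidin dye before permeabilisation, another afterwards, and a nuclear stain. We will divide each dye's signal by nuclear count and, separately, by cell area, then normalise it to that dye's vehicle value. Surface signal, internal signal and cell count will all be plotted against concentration.

Conditions that deplete or shrink the cells will be repeated with milder washing or less drug. Where healthy cells have level or increased surface signal, reduced uptake will be interpreted without adjustment.

Where their surface signal declines, our first approach will be a particle titration in vehicle wells. We will estimate impaired entry as 1 − (treated internal signal per cell ÷ internal signal per vehicle cell at equal surface signal). If no match is reached or no deficit remains, we will assign no pathway.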